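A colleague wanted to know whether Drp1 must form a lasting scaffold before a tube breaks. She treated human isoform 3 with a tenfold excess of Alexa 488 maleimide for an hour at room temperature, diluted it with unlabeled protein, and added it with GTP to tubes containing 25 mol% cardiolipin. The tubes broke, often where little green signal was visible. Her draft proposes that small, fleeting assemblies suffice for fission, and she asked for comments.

The draft risks mistaking poorly labeled scaffolds for small ones. These labeling conditions essentially eliminate lipid-stimulated GTPase activity, even at about one dye per monomer, and can destroy membrane binding. Unlabeled Drp1 may have made every cut, so severing by the mixture does not validate the signal. I recommend the following before any claim about size or lifetime.

1. Prepare alternatives and check their solubility and aggregation. Monomeric EGFP can go on either terminus, although either fusion may lose over half its activity. BODIPY-FL iodoacetamide can preserve stimulation, but it raises basal activity, possibly through aggregation, and has not been shown to support severing.

2. Most importantly, assay each probe with no unlabeled protein present. Run the Alexa batch and wild type in parallel. Incubate 1 µM protein with 1 mM GTP at 37 °C in 20 mM HEPES pH 7.4, 150 mM KCl and 1 mM MgCl₂, with and without 100 µM lipid as 100 nm liposomes (25:75 cardiolipin:DOPC). Measure phosphate release with malachite green. Divide the rate with liposomes by the rate without, reject ratios near one, and compare absolute rates as well.

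3. Put each probe alone on tubes for ten minutes, wash, and confirm that it remains bound.

4. Repeat the movies with a probe that passes both tests. One workable mixture is 0.5 µM C-terminal fusion plus 0.5 µM unlabeled Drp1, in the same buffer with 1 mM GTP at 25 °C, on the same tube composition.

5. Score the fraction of tubes cut in the lipid channel against unlabeled Drp1 at matched radii. If cutting suffers, inspect the tubes, then lower the probe's share. Without adaptors, fission needs about 20 mol% cardiolipin, declines above a 200 nm radius and fails above 250 nm.

Labs have had mixed results with these probes, including which GFP end is better, so let your own measurements decide.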